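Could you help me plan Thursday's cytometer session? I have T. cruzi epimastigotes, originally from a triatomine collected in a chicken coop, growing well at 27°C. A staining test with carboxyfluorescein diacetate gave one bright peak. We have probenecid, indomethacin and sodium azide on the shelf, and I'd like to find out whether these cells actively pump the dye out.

The natural choice is to do everything at 27°C, but that risks a false negative. Make 37°C your detection arm, where several times more cells may show inhibition, and run 27°C beside it. Load with 5 µM dye for half an hour, wash, then allow half an hour of export. Include 7.5 mM probenecid or 600 µM indomethacin in both stages. For energy dependence, pretreat for an hour with 40 mM azide in glucose-free PBS. Compare each tube with controls matched for medium and temperature, checking starting fluorescence and survival at 37°C.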